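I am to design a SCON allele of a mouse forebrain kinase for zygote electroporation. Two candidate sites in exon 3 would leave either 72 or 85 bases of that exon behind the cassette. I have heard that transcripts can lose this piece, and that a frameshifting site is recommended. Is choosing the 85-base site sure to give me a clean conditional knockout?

No, although it is my better option. At susceptible loci, the cassette's donor joins the next exon in a minority of transcripts before Cre and practically all afterwards. Losing 72 bases preserves the frame and might preserve function. Losing 85 should disable the product, given an early stop, but leaves skipping possible, even before Cre.

Other labs' outcomes are mixed, so I'll sequence RT-PCR products and compare exon 3–4 qPCR with wild type before and after Cre; distant assays can conceal the loss. I'll take the 85-base site once translating the skipped sequence confirms that stop.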